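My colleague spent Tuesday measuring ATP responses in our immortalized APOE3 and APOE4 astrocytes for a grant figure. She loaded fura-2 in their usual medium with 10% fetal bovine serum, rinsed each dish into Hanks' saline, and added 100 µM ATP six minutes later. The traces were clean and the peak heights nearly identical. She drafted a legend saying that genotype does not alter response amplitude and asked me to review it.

The legend is premature. Within 2-5 minutes of losing serum or its lipoproteins, APOE3 cells can respond as strongly as APOE4 cells, so her rinse could have erased a difference of more than twofold. She should record again with 10% fetal bovine serum in the washes, bath and ATP solution. Five minutes in plain saline belongs in its own group, alongside dishes then returned to serum for five minutes. Support for this effect is limited to one pair of lines, so she should look for a reversible rise confined to APOE3.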